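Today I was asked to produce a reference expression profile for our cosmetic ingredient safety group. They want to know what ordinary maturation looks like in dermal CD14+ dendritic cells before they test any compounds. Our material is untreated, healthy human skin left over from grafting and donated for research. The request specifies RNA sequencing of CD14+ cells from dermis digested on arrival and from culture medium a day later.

I first need to consider what ends up in each tube. Enzymes release CD1c− macrophages along with CD1c+ dendritic cells, and both carry CD14. The macrophages have little CCR7 and mostly never reach the medium. If they contribute a fraction f of the starting RNA, a steady dendritic-specific transcript gains a spurious factor of about 1/(1−f), while macrophage transcripts seem to vanish. My essential change is therefore to sort CD14+CD1c+ cells at both times.

1. I will test a type IV collagenase for marker loss and do a trial sort, since small offcuts may yield very few targets.
2. I will gate living singlets that are CD45+HLA-DR+CD3−CD19−, then discard autofluorescent macrophages and XCR1+ cDC1.
3. On a plot of CD14 against CD1c, I will collect the double positives and leave the CD14− cDC2.
4. Each preparation will get its own fluorescence-minus-one controls. CD1c fades slightly in culture, so faint positives stay in.
5. I will bank CD14+CD1c− cells from the digest. Overlap between their signature and my falling genes would warn me of contamination.
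6. I will check that fresh targets have high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. Lectins will not define gates, because several are lower on emigrants.
7. CD80 and CD86 will serve purely as maturation readouts. Absent surface CD83 will not alarm me.

The supporting evidence is thin and other labs report conflicting results, so I need two checks of my own. I will digest the cultured dermis, expecting to find the CD14+CD1c− cells that are scarce in its medium. I will also culture each fresh subset for 24 hours to make sure the negatives do not turn CD1c+.

My handover must explain that digestion can trigger maturation transcripts and narrow the contrast, and that matching gates cannot remove other culture effects. Inflamed samples would need revalidation, as these cells may then express CD1a and CD141.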